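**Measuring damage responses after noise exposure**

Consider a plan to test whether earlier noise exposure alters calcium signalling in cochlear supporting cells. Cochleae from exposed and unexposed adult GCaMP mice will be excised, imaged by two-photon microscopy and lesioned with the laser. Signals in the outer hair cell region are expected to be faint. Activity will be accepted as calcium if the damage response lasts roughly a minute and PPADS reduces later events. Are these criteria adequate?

The brightening in such a movie can come from the indicator or from the tissue itself. Excised mouse cochlea can brighten transiently with no indicator present, including after noise trauma. The source is uncertain, and could be altered optics as supporting cells shrink or a change in endogenous fluorescence. In adults the brightening is smaller and less frequent than before hearing onset, but it mainly follows damage and lies mostly in the outer hair cell region, exactly where this experiment looks.

Neither criterion excludes it. The intrinsic damage response lasts about a minute, like averaged GCaMP responses. PPADS also reduces intrinsic activity, although this is not established for adults specifically or for the immediate response. The following procedure is needed, and its first two steps matter most.

1. Ablate several sites in about three age-matched mice that carry no indicator, using the intended preparation and settings. Evidence from such animals is thin, and optics and indicator brightness may affect how much the signal matters.
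2. Apply the normal analysis, and compare raw fluorescence changes with those in GCaMP tissue. Normalised values can mislead because the baselines differ.
3. Confirm expression by GFP immunostaining. Outline expressing cells and diffuse patches separately on standard-deviation projections, remembering that the cellular regions may retain intrinsic light.
4. Test PPADS within each cochlea, since pooling animals can hide its effect. Ablate without drug, then in 100 µM PPADS at a fresh site tens of microns apical to the first. Run drug-free pairs as well. This takes two lesions per cochlea and tests only drug sensitivity.
5. Repeat the indicator-free check whenever the optics, age or preparation change.

If the control brightening is negligible, the noise comparison can proceed as usual. If it is appreciable, add indicator-free tissue to the exposed, unexposed and drug conditions, restrict analysis to verified expressing cells, and attribute only the clear excess to calcium.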